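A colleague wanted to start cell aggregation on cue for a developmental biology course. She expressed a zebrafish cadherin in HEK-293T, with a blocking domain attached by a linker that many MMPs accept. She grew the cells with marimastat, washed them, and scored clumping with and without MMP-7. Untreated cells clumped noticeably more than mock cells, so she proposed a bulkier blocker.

Redesign is premature, because marimastat does not guarantee an intact linker. Her host makes MMP-2, -11, -15, -16 and -17, enough for almost full activation, and some activity survives inhibition. She should substitute a 3C linker of equal length. If clumping persists, the blocker needs work. If it stops, she should run the original construct in cells with all five genes deleted, confirming normal expression and enzyme-dependent clumping. Not every laboratory sees the same behavior, so that confirmation belongs before the course begins.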